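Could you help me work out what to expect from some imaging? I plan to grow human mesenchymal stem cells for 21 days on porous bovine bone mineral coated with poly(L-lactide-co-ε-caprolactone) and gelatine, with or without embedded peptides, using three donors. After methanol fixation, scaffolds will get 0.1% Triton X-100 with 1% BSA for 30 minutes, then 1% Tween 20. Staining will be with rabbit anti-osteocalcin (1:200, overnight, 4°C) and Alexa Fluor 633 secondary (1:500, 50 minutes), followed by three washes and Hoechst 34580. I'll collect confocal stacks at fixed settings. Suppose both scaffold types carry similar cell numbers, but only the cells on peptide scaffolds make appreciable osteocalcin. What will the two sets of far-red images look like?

The peptide scaffolds should show clear far-red staining in the cytoplasm around Hoechst-positive nuclei, possibly with patches of secreted osteocalcin nearby. The peptide-free scaffolds should show similar numbers of nuclei but only dim far-red background, perhaps faintly outlining the pores.

Could the scaffold itself glow or hold enough secondary antibody to blur that difference? It is unlikely to. Autofluorescence from these materials is mainly blue and green and is weak with 633 nm excitation, while BSA and washing limit antibody sticking. Both groups also share the same mineral and coating, so at fixed settings they should have similar background. That background would follow the scaffold surface, whereas the extra osteocalcin signal will follow the cells.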